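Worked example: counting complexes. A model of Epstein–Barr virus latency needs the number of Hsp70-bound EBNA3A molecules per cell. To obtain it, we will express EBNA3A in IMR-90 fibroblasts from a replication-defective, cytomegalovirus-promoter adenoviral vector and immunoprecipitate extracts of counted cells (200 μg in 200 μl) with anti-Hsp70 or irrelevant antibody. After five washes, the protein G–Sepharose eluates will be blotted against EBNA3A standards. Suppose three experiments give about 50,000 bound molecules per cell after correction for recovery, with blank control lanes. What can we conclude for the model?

Counting by immunoprecipitation works best for stable complexes of fixed composition, which neither form nor dissociate in the extract. Hsp70 complexes lack these properties. Hsp70 binds exposed hydrophobic segments and releases them in an ATP-dependent cycle, so it can acquire clients after lysis and lose them during five washes. The resulting error could plausibly be severalfold. Correcting for recovery does not ordinarily capture this exchange, and blank controls exclude only sticking to beads or antibody.

The larger problem is the source of the material. Latently infected B cells make modest amounts of EBNA3A alongside its viral partners. A cytomegalovirus promoter on an adenoviral vector will probably make far more, and surplus, unpartnered protein is exactly what Hsp70 binds. That load can also induce Hsp70 itself. Both the amount of EBNA3A and its bound fraction therefore change, so proportional rescaling is unsafe. The measured count could even exceed a latent cell's entire EBNA3A content.

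The result shows that overexpressed EBNA3A associates with Hsp70 in fibroblast extracts, but 50,000 should not enter the latency model and is probably a substantial overestimate. Total endogenous EBNA3A should be measured in lymphoblastoid cells to set a ceiling, and the bound fraction estimated there using in-cell crosslinking, with a mixed-lysate control for binding after lysis.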